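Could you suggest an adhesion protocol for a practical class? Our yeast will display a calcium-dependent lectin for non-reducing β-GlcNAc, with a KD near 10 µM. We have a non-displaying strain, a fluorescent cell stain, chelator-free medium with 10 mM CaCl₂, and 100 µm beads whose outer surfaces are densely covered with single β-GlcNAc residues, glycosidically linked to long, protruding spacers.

People often fear that this kind of lectin will run short of calcium, but your medium rules that out. A binder restricted to terminal sugars does raise the question of access, since a cell held by weak bonds needs several reachable sites close together. Untreated commercial chitin beads can fail for apparently that reason: their long chains have few ends, probably often buried. Those beads should be partially digested with chitinase and compared with untreated ones.

On your beads, every sugar is already a non-reducing terminus held clear of the surface, so simply rinse them. Mix stained cells and beads 3:1, add 1 mL of medium to 200 µL of the mixture, invert, and wait two minutes. Invert again, let the beads settle for ten seconds, and remove the supernatant. Repeat the wash once, then have students count attached and free cells in ten fields per strain.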